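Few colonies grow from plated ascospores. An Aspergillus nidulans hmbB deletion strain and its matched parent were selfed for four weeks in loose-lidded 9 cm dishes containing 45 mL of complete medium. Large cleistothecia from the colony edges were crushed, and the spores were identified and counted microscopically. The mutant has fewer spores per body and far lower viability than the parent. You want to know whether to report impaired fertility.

The usual response is to accept the counts, which can mislead when hmbB mutants come from taped or ordinary-depth unsealed plates. Both conditions leave their cleistothecia stunted and almost empty. Your dishes were deep and unsealed, however, and you sampled large edge bodies at a suitable age, so that explanation does not apply. Poor viability persists even under favourable aeration.

Report the defect, calculating percentage viability as 100 × colonies / ascospores plated, and give the agar volume, closure, age and sampling position. Further incubation would add spores while reducing their viability.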